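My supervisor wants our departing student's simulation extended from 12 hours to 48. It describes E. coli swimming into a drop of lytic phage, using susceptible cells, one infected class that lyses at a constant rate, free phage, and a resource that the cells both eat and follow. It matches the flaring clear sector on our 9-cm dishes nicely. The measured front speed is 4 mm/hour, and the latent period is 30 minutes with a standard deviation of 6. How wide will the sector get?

Before running this longer, I have to change two assumptions, because either can make a passing flare look permanent. On agar, the dead zone retains attractant, which can bend both arms of the front back together. What persists then is a small traveling infection at their junction.

First, a single infected class implies exponentially distributed lysis times. Our coefficient of variation is 6/30 = 0.2, so I need about 1/0.2² = 25 consecutive stages, averaging 1.2 minutes each when food is plentiful. Cells in those stages should keep swimming and feeding but not divide.

Second, I'll split the resource into a nutrient that supports growth and an attractant that directs movement. I'll also make lysis slow and bursts shrink as nutrient runs out, then refit chemotactic strength and bacterial diffusion to 4 mm/hour.

The existing match can't settle anything, since those dishes run out before the predictions part ways. Two days means about 19 cm of travel, so I'll film a corner-inoculated, oil-overlaid 24-cm plate and compare successive outlines with the parameters frozen. Stable transport isn't guaranteed. In simulations it requires infected cells to retain most of their chemotaxis, which we haven't measured.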